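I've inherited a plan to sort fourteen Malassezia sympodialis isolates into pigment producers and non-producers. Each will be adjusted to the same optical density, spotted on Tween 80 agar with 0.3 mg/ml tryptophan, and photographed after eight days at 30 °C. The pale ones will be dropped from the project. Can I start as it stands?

Uneven inocula would be most people's first objection, but the suspensions are matched.

What bothers me is treating failure on a sparse medium as proof of inability. Having the raw material doesn't mean cells have everything needed to process it. Stretched mouse muscle in buffer gets glucose and amino acids, yet shows no detectable rise in protein synthesis. In complete medium it does, possibly because of a nutrient nobody has identified.

My agar could be that buffer, and I could discard real producers. In M. furfur, it makes some capable strains look weak at this dose. Carbon and inorganic sulfur affect their browning, though missing sulfur is only a candidate explanation. I don't know that M. sympodialis behaves alike, or that these isolates can brown at all.

So I'll revise it first. I'll add peptone-free mDixon plates at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, with a pigmenting M. furfur as a positive control. Anything still pale goes onto glucose, salts and lipid medium with sulfate for ten days before I drop it.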